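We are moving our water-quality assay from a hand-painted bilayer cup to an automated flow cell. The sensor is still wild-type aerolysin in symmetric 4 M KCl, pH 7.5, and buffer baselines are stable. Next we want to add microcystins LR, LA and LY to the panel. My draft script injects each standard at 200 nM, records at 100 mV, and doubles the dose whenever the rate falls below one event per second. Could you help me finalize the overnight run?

Remove the doubling rule first. Microcystins enter aerolysin readily and stay a long time, and too much analyte creates two-level blocks that frequently never clear. Your script would read the resulting silence as a shortage and keep worsening it.

Set the delivered cis concentrations to 50 nM for MC-LR and MC-LA, and cap MC-LY at 25 nM. Program 160 mV for all three, as MC-LY dwells too long at your present setting.

Then make a low rate trigger a check of the waveform. If the current shows steps or remains blocked, the script should flush, confirm the open baseline and voltage, and reload at half the dose. If it shows single-level dips with complete recovery, the script should extend the recording. Allow dwell times up to 10 seconds so that valid events are not cut short. Finish once each congener has over 500 events, drawn from at least three pores.

Evidence for these doses is slim, so supervise a short dilution series in your flow cell before leaving it overnight.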